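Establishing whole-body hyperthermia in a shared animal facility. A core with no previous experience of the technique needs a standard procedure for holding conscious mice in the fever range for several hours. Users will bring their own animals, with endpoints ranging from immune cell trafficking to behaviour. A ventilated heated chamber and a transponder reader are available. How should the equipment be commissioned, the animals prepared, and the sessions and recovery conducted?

Build the procedure around measured core temperature, because the same chamber setting heats different mice differently. A sensible default is 39.5 ± 0.5°C for up to six hours, with limits agreed with the veterinarian and ethics committee.

Commission the chamber with cages and bedding in place, logging every position for a full session with independent probes. Aim for uniformity within about 0.5°C and 30 to 40% relative humidity, check recovery after door opening, and fit an independent overtemperature cutoff. Keep water trays empty, since humid air prevents evaporative cooling. Verify transponders in a water bath against a reference thermometer, then pilot with a few mice at the intended cage density.

Implant transponders one to two weeks ahead. Intraperitoneal placement reflects core temperature best, while subcutaneous placement is less invasive but needs validating against rectal readings during heating. Habituate animals to the unheated chamber and record baseline temperature and weight. Require a pilot of three or four mice for each new strain, sex, age or disease model, and veterinary review for obese, pregnant or sick animals. Some strains, such as C58/J, can need a chamber about 5°C cooler than C57BL/6J, and resting temperature does not predict which. Start unfamiliar strains at about 33.5°C, raising the setting by 0.5 to 1°C only after body temperature levels off below target.

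Start sessions at a fixed time of day, with the chamber at the setting established in the pilot (often around 38 to 38.5°C for C57BL/6J) and water or gel available. Many protocols also give 0.5 to 1 ml of warm saline beforehand. Read temperatures every five to ten minutes during warming and every fifteen thereafter, adjusting in half degree steps and timing from arrival at target. An operator should stay throughout, reduce the heat as the hottest mouse nears 40°C, and remove any mouse reaching 40.5°C or showing ataxia, laboured breathing or unresponsiveness. Shams receive identical handling and fluids without heating.

Recover mice in their home cages with water and moist food, monitoring for two hours and again next morning. Temperature can undershoot, so step the chamber down gradually first, avoid ice and have gentle warmth available. Persistent hypothermia, lethargy or 10% weight loss needs veterinary attention. Collect trafficking samples at a fixed interval, and delay behavioural testing by 24 hours unless acute effects are the question. Disinfect between users and log every session.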